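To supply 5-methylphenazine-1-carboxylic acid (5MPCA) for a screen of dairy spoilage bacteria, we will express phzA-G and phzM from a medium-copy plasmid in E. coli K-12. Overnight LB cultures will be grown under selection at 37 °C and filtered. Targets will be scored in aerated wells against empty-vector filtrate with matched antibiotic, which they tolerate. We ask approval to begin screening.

Review: Antibiotic carryover is adequately covered by the matched control. My reservation is that the construct stops at the desired intermediate, on the assumption that the next enzyme matters only for consuming it. Removing a downstream step can fail to enrich an intermediate, however convincing the diagram looks.

Pseudomonas aeruginosa phzS mutants can show just this failure. The cause is unknown, but one possibility is that production needs partly intact PhzS, which this plasmid lacks entirely. The proposed strain is untested and might work. If it doesn't, susceptible organisms could be scored as resistant.

Please first add phzS frameshifted at nucleotide 998, the version with which E. coli does yield 5MPCA, and sequence the plasmid. Grow at 30 °C, the established temperature, and keep the selection. Because outcomes are inconsistent across laboratories, compare both constructs by positive-mode LC-MS, and screen only with filtrate showing m/z 239.0815 within 10 ppm. Add 5 mM dithiothreitol to samples and controls just before use to increase activity, check each target against it alone, and start the dilutions at full strength.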